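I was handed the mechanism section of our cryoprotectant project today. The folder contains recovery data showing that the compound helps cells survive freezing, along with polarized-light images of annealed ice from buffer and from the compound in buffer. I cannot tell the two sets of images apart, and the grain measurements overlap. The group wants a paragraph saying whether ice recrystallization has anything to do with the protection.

My first impulse is to write no. But the recovery vials contained cells and the imaged drops did not. Cells may change how a compound behaves, so it could be slowing ice growth in the very mixture we never imaged. For now, I can only write that it showed no detectable inhibition alone and remains untested with cells.

I need to repeat the original pair alongside washed cells with and without the compound. Cells alone are essential, since otherwise I could mistake physical obstruction for a joint effect. I will keep the protective dose and match cell densities, bracketing the one we freeze.

I will splat three independent preparations of each, anneal them for 20 minutes at −8 °C, and average the ten largest grain sizes per field to get G. I am looking for G(compound + cells)/G(cells) clearly below both one and G(compound)/G(buffer). The interaction in a two-way analysis of variance on log G will test whether those ratios differ.

Support for this effect is slim, so I may find nothing. That would make my no much firmer. If grains are smaller, I will say only that inhibition may contribute.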